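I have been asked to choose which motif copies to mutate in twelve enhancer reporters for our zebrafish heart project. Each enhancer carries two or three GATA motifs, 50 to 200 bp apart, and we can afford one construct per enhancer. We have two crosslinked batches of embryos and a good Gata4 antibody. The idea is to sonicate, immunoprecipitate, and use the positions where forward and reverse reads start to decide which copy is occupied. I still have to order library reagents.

Every construct depends on a coordinate, so I need to think about what makes that coordinate accurate. A sonicated fragment is recovered because it spans the crosslink. Its forward 5′ end therefore lies left of the protein and its reverse 5′ end lies right. My libraries must preserve those breakpoints.

On-bead Tn5 tagmentation is tempting because it seems to cut nearer the protein. However, it can put both strands' ends on both sides, probably because Tn5 holds cut pieces together through the washes. It also tends to favor longer fragments and adds sequence bias. I could get worse positions and mutate the wrong copy. I will order ligation reagents and work as follows.

1. I will sonicate both batches to consistently short fragments before the immunoprecipitation.
2. I will elute, reverse the crosslinks and purify, then end-repair, A-tail, attach adapters with T4 DNA ligase and index by PCR.
3. I will remove adapter dimers without losing short inserts, on a gel if needed, and sequence paired-end.
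4. I will plot each strand's 5′ ends around strong, isolated motifs in 200 bp and 2 kb windows, since the narrow view hides shoulders.
5. In a pilot, I will subtract background and calculate (forward ends left of the motif + reverse ends right of it)/(all ends in the window). Near 1 means clean separation, and 0.5 means complete mixing.
6. I will measure the distance d between the two lobes, move forward ends right and reverse ends left by d/2, smooth, and take summits.
7. I will set an assignment tolerance from summit-to-motif distances and agreement between batches.

The evidence against tagmentation covers few factors, so my pilot has to establish our own precision. Copies closer than the tolerance will go on the list as unresolved. If those enhancers are essential, I will propose ChIP-exo before we clone anything.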